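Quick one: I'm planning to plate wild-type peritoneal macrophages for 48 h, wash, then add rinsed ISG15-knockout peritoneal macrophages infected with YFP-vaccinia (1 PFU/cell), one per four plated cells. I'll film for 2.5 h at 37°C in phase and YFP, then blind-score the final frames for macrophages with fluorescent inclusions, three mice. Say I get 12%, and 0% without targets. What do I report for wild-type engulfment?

Your targets are themselves macrophages, and nothing marks which cells are wild type. Once the added knockouts settle, one containing a patch of viral YFP, or one that has eaten an infected neighbour, can score as a macrophage with a fluorescent inclusion.

That could account for the whole result. Knockouts make up 20% of the mixture, and 1 PFU per cell nominally infects about 63% of them, so roughly 13% of all cells could be fluorescent without any wild-type engulfment. Not all would look like inclusions, but the scale matches your 12%. The no-target control can't help, since it removes the knockouts and the YFP together. Secondary infection by carried-over virus is a smaller concern after rinsing and only 2.5 hours.

You therefore can't report a wild-type engulfment rate from the final frames, only that 12% of macrophages in the mixed culture had YFP inclusions. If your films let you identify the plated cells before the targets land, track those and count the fraction that internalise a target. Otherwise, prelabel the wild-type cells with a far-red dye and score enclosed YFP bodies only within them, using z-stacks and a cytochalasin D control to distinguish uptake from attachment.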